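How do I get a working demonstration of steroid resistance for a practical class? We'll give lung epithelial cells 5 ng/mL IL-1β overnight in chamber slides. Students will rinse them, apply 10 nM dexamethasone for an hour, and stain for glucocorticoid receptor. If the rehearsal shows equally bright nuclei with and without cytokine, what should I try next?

Best answer: Your protocol stops one treatment before starting the other. That only works if the cells retain the first effect, and slow onset is no guarantee of slow recovery.

The rinse leaves your students testing cells without IL-1β, so they would probably see no difference and learn that it doesn't interfere with the receptor.

It does interfere, provided that it is present both overnight and during the steroid hour. Neither period is clearly effective alone, and the mechanism is unresolved. Keep the overnight step, and hand out dexamethasone medium containing 5 ng/mL IL-1β for the resistant chamber. Keep a rinsed, steroid-only challenge in a second pretreated chamber for comparison, and change the medium in all chambers alike. Have students measure nuclear intensity, since the expected fall is only about 30%.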